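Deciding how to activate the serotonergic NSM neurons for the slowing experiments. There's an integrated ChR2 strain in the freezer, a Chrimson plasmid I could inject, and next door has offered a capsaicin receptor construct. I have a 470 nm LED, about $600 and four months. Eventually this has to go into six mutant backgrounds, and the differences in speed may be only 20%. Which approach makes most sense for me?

Use the integrated ChR2 strain. It suits your LED, crosses into six backgrounds within your time, and gives the consistent expression you need to see a 20% difference. Injected Chrimson would be mosaic and need integrating, while capsaicin gives poor timing and can affect worms by itself.

The main catch is that blue light makes worms speed up through LITE-1, opposing your effect. Spend two weeks testing the thawed strain, and confirm that expression is specific to NSM. Grow worms overnight on OP50 containing about 400 µM all-trans retinal, then track them off food with 30 to 60 seconds of light, starting near 0.5 mW/mm². Use the lowest intensity that slows them reliably. If retinal-free controls react appreciably, put lite-1 into every strain, after checking linkage to your mutations and the insertion.

Run the crosses in parallel, allowing six to eight weeks. Check that NSM looks normal in each background, and try transgene heterozygotes if it doesn't, since some integrants disturb neuron development when homozygous, though yours may not. Spend the money on retinal, genotyping and an LED timer, and borrow a power meter. Normalize each worm to its own baseline speed, and start with about 30 per genotype over at least three days, alongside the parent strain and retinal-free controls. Adjust that number using the pilot's variance.

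Switch to Chrimson and a red LED only if the pilot shows no clean slowing. In that case, cross one good array into all the backgrounds rather than injecting each.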